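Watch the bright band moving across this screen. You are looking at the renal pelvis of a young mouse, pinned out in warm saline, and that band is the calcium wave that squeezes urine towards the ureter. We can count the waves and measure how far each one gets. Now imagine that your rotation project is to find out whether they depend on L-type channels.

You'll want to add one blocker. But at one micromolar, nicardipine can leave this band running, while isradipine can wipe it out. Perhaps Cav1.3, a less sensitive L-type channel, escapes nicardipine. Perhaps isradipine hits T-type channels too. Both ideas await a direct test. So give separate tissues each drug, the T-type blocker TTA-A2, or vehicle, climbing tenfold from one nanomolar to ten micromolar. If both dihydropyridines work below one micromolar, you have support for L-type dependence. If just isradipine does, say "isradipine-sensitive". TTA-A2 then tests whether T-type channels contribute, though isradipine's target stays open.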